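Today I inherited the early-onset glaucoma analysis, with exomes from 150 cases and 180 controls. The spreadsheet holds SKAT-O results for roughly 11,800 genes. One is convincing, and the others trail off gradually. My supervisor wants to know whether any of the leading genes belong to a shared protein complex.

I need a shortlist for HotNet2 to sift. I will convert all p-values to false discovery rate q-values and select network genes under 0.5. Should that yield fewer than 20, which is likely, I will take the 20 with the lowest p-values. Their heat is −log p, and all others stay at zero.

Stopping at significance would exclude weak but real genes, which diffusion cannot bring back. Stretching to 50 or 100 could make most reported members spurious. I will also skip local false discovery rate inflections, because they give erratic cutoffs.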